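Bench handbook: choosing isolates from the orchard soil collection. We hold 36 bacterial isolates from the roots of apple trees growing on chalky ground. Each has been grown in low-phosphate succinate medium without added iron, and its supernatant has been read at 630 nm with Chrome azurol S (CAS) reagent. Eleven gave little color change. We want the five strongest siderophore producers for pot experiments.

1. Regrow all 36 on glucose and succinate separately, adding a third substrate where feasible. Either carbon source alone can make a strong producer look negative.
2. Include full phosphate, about 70 mM, because cutting it tenfold can cost over half the yield.
3. Dilute those supernatants and their medium blanks fivefold in water, because phosphate interferes with CAS.
4. Convert (blank − sample)/blank using desferrioxamine B standards in equally diluted medium, then multiply by the dilution so titers are comparable.
5. Rank each isolate by its best titer, since substrate preferences differ.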